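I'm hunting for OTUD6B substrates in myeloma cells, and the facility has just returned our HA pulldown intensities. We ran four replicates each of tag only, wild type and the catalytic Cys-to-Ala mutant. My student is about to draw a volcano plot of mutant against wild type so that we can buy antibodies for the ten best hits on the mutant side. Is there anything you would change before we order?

Yes, draw two plots first: wild type versus tag, and mutant versus tag. Take proteins passing twofold enrichment at a 5% false discovery rate in either, including those that never appear with the mutant. Alanine mutants can lose substrates, probably by clogging with free ubiquitin, so your targets could lie on the side you meant to ignore.

That warning rests on one enzyme, so blot your eluates for ubiquitin. If only the mutant gives strong 8–17 kDa bands, buy antibodies against consistent wild-type-only binders first, then test deubiquitylation directly.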